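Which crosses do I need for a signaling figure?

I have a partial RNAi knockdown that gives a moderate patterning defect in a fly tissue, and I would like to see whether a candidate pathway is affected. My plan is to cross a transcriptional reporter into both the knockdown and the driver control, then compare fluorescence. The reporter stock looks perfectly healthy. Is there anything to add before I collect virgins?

Add knockdown and control siblings that lack the reporter, and use them to define the defect and stain for endogenous pathway activity. An insertion that healthy flies tolerate can tip depleted tissue into a different phenotype, which your two groups would blame entirely on RNAi.

Rear all four genotypes at one temperature and score them with an independent marker. If the RNAi effect changes with the reporter, that chromosome is a modifier. How often this happens is unknown. If severity matches and could still increase, use the reporter under those conditions.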